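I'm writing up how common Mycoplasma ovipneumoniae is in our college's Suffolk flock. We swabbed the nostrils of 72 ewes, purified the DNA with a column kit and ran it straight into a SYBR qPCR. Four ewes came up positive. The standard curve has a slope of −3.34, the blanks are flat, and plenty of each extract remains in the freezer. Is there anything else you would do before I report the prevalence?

Yes, rerun all 72 extracts at 1:10 next to the undiluted DNA. It sounds as though this would lose positives, but nasal extracts can remain so inhibitory after purification that you may find several times more. Your standard curve says nothing about inhibition within the samples.

Count any ewe with the right melt peak in either well. For ewes positive in both, take diluted Cq minus undiluted Cq. You expect 3.34, and a value well below that shows inhibition. Pay most attention to how many appear only after dilution, compared with only before it, since total suppression leaves no Cq to subtract. The benefit rests on few animals and one assay, so keep your original approach if no ewes are rescued and the gaps are normal.

Even the revised count measures only nasal shedding and may miss most carriers. For prevalence, collect nasopharyngeal swabs, which offer more target with less background DNA and inhibition, and run both concentrations again. Check a selection, negatives included, by conventional 16S PCR with sequencing.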